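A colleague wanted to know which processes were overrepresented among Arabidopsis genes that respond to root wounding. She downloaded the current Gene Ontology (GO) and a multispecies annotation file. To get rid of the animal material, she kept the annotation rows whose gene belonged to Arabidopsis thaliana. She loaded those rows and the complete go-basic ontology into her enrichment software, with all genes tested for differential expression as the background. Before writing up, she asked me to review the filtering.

Her filter acts on the species of each annotated gene, so every GO term and every link between terms is still present.

That matters because another way of removing animal material does damage. Deleting terms marked as absent from plants, together with their descendants, also deletes terms that curators have used for plant genes. Epidermal cell fate specification, for instance, has been curated for root genes while sitting beneath a term barred from plants. Anyone restricting the vocabulary should build it upward from experimental plant annotations and review the conflicts. My colleague deleted no terms, and dropping a mouse gene's row cannot take an annotation from an Arabidopsis gene. Her approach is right, and I reviewed it as an ordinary enrichment analysis.

1. Record the ontology and annotation release dates, and confirm that the gene identifiers match those in the expression table.
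2. Exclude rows with the NOT qualifier, since they state that a gene lacks a function.
3. Propagate annotations upward through "is a" and "part of" links, counting each gene once per term.
4. Keep her background, because only genes tested for differential expression could have entered her list.
5. For each term, make a two-by-two table of responsive versus other background genes, with and without the term, and run a one-sided Fisher's exact test.
6. Apply the Benjamini-Hochberg correction. Report the adjusted value and the fold enrichment, (k/n)/(K/N), where k of the n responsive genes and K of the N background genes carry the term.
7. Read the gene lists behind the leading terms, since related terms often reflect the same genes. If a broad term has an animal-sounding name, look at the annotations beneath it before interpreting it.

I told her to keep the filter as it was and go ahead with the write-up.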